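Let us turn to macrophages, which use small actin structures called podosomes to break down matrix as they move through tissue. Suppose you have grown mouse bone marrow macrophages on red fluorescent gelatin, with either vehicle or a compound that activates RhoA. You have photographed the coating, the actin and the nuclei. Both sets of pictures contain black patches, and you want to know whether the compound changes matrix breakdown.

You will be tempted to add up the black pixels. But remember that RhoA drives contraction, and a cell that pulls hard enough can peel gelatin off glass. If only your treated cells do that, you might announce increased digestion when it has actually fallen. Perfect vehicle images cannot reassure you.

Think of a rug pushed across a floor, with bare boards on one side and a heap on the other. Look for that in the unprocessed images of every group, blinded and with actin alongside. A crisp gap next to a bright heap is probably a tear. Digestion usually leaves no bright border.

Draw around the tears and heaps, and leave them out of both your background calculation and your degradation mask. Only now do you apply a single threshold and divide dark area by the nuclei in those same usable regions. Report how much area tore and what fraction of cells you dropped, and show the answer with and without exclusion, since you may have dropped the strongest responders.

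These visual rules have not been validated, so test them with a metalloprotease inhibitor. Digestion should fade while tears remain. If you still cannot distinguish them, call that condition unquantifiable.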